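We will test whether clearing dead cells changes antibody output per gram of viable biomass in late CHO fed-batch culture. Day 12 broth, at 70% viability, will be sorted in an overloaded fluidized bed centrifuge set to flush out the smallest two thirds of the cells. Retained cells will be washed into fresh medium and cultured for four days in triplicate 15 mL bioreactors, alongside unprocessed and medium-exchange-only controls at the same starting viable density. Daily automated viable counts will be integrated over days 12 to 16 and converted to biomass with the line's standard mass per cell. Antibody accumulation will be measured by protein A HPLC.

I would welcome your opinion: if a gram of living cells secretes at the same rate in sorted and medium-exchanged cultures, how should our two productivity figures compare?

Let's write down what we actually calculate: antibody made, divided by integrated viable cell count times a standard mass per cell. That standard comes from ordinary, unsorted cultures, and it works as long as our cells have the same average size. But the centrifuge separates by settling velocity, which depends strongly on diameter. It removes dead cells because they tend to be small, and it removes small living cells too.

Take 100 cells, of which 70 are alive. We flush out about 67. Even if those include all 30 dead cells, we also lose 37 living ones and keep only the largest 33. If viable diameters vary with a standard deviation of roughly 10 to 15%, that upper half averages about 8 to 13% wider than the whole population, and roughly 25 to 40% heavier. Imperfect sorting would reduce this, but it would need to be almost blind to size to remove it.

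At equal viable counts, our sorted reactors therefore hold more living mass and make proportionally more antibody, while our conversion credits them with the same mass as the controls. Could the sizes even out over four days? Division would narrow the difference, but day 12 cells generally divide little, so much of it should persist even in fresh medium. The medium-exchange control accounts for the fresh nutrients and removal of old antibody, but it keeps the original size distribution.

So, with identical true secretion per gram, we should expect the sorted figure to come out higher, by roughly 20 to 40%, and it would look misleadingly like a benefit of clearing dead cells. We should calculate biomass from each reactor's daily viable cell volume, using the counter's diameter distribution and averaging the cubed diameters, and ideally check mass per volume on washed samples. On that basis the two productivities should agree. A control in which the retained and flushed fractions are recombined would also reveal any effect of the processing itself.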